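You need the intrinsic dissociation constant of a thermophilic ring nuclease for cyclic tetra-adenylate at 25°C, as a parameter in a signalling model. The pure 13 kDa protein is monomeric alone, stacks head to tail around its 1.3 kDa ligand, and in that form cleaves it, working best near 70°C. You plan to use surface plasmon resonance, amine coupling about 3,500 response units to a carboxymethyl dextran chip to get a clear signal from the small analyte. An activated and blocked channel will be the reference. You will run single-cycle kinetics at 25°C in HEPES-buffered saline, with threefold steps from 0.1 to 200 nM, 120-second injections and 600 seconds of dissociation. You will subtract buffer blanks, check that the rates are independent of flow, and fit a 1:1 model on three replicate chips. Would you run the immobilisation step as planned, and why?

The ligand has a tenth of the protein's mass, so 3,500 response units would give me up to 350 units of signal for one-to-one binding. Even if amine coupling inactivated half the protein, I would have far more than I need. Such capacity invites transport limitation, though the flow check should reveal that, and the reference and blanks should handle bulk shifts and drift.

What does that loading mean for the protein itself? It is about 3.5 nanograms per square millimetre in a dextran layer roughly 100 nanometres deep, which comes to 35 milligrams per millilitre, or nearly 3 millimolar. Dextran chains are flexible, so tethered monomers at that concentration can reach one another. For a protein that stacks around its ligand, a molecule captured by one monomer could readily be enclosed by a second.

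I would then be watching assembly as well as binding. An enclosed ligand would escape more slowly, making the affinity look too tight. Stacking also creates the active enzyme, so the signal could instead fall as cleavage products leave, and I would mistake turnover for dissociation. Working 45 degrees below the optimum should slow cleavage considerably, but I cannot assume it is negligible over 600 seconds, and cooling need not prevent stacking. I could not even be sure which way the constant was wrong.

None of my checks would reliably expose this. The blank channel has no protein to assemble, stacking within the layer need not depend on flow, and three equally crowded chips would agree. A good 1:1 fit could simply reflect one dominant slow step.

I would therefore change the immobilisation and couple about 300 units, accepting a maximum signal near 30, which is still measurable. Since that reduces encounters without abolishing them, I would also run a channel at about 100 units. I am not certain the dense surface would stack, but I would put the constant into the model as intrinsic only if the two sparse surfaces gave the same rates.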